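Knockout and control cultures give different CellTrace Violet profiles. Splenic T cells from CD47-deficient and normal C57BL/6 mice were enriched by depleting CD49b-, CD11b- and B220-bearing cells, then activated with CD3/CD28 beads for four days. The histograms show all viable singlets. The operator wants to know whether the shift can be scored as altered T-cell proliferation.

These histograms pool everything the kit left behind, including immature NK cells lacking all three depletion markers. CD47-deficient spleens supply more of them, and they divide alongside activated T cells, more so in knockouts. The shift could therefore reflect composition.

Repeat with CD3, CD4, CD8 and NK1.1 staining of both genotypes, after enrichment and at collection. Compare CD3−CD4−CD8−NK1.1+ frequencies, and score division only in NK1.1-negative CD4+ or CD8+ cells, as activation dims CD3. How much carryover distorts proliferation is unestablished, so check whether gating changes your answer.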